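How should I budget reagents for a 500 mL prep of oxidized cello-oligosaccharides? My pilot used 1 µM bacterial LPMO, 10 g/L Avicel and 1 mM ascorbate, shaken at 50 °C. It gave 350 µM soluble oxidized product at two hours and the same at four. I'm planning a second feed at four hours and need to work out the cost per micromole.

Budgets usually repeat both enzyme and ascorbate, but that can buy you less product. The LPMO may die while usable reductant and cellulose remain, and extra ascorbate can harm its replacement, probably through peroxide.

Before costing, split a stalled pilot four ways: 1 µM fresh copper-loaded enzyme, 1 mM ascorbate, both, and no addition. Compare dilution-corrected product after 20 hours, since the penalty varies by enzyme. If enzyme alone restarts production and the pair does no better, budget an enzyme-only feed. Divide total cost by the micromoles that treatment predicts for 500 mL.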